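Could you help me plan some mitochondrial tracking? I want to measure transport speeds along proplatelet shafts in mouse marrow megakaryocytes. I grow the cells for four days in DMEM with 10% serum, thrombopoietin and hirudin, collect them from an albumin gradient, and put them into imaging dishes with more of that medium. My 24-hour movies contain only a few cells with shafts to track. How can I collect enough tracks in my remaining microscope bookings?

First get more cells to extend shafts. Keep serum during maturation, but wash it away directly after the gradient and plate in warm, serum-free DMEM. Proplatelets arise almost entirely in G1, where starvation seems to hold mature cells, so your present imaging medium probably costs you usable cells. Marrow cells respond even without their usual hirudin.

Results differ between laboratories, so compare both media across three preparations, counting live, proplatelet-bearing cells at 24 hours. Track some cells in serum too, because starvation produces smaller, more numerous tips and might affect transport.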